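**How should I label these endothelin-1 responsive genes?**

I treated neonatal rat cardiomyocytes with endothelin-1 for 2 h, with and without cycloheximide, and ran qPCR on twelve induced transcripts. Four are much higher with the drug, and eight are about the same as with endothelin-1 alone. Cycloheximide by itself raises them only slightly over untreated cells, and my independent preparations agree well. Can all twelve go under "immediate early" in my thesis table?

Add an earlier harvest before labeling them, especially the eight that look unchanged. In this system, a transcript can lose a large share of its induction at 1 h and look unaffected an hour later. The likely explanation is continued accumulation through stress kinase activation and loss of feedback repressors, although that mechanism is inferred. Good replication and a small drug-only effect cannot exclude it. Immediate early transcripts are often superinduced by 2 h, so mere equality deserves a closer look.

Sample endothelin-1 alone at 0.5, 1, 2 and 4 h to find each onset. At onset and afterward, collect untreated (U), endothelin-1 (S), cycloheximide (C) and combined (B) cells. Use 20 μM drug, added 10 minutes ahead, with matched exposure in C.

For significantly induced points, calculate 1 − (B − U)/(S − U) from linear quantities. Repeat with B − C on top and flag disagreements. The working cutoffs are:

- Inhibition below 20% from onset onward indicates immediate early.
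- Early inhibition of 20–80% indicates probable second phase, even with recovery.
- Inhibition above 80%, without a drug-only effect, indicates clear second phase.

Until then, write "cycloheximide-resistant at 2 h, class unresolved."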